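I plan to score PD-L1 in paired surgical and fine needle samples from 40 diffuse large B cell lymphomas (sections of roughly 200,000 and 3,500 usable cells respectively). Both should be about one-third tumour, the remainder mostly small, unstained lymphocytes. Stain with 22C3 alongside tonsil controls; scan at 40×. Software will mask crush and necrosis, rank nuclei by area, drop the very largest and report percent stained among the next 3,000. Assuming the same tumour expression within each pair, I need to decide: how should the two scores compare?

Let's follow which cells get counted. The surgical section holds roughly 67,000 tumour cells, so the 3,000 large nuclei we select will be almost all tumour. The needle sample holds only about 1,170. To reach 3,000, the software must take those and add about 1,830 small, unstained lymphocytes, making the selection only about 39% tumour.

Is the needle sample simply too small to score reliably? With over a thousand tumour cells, counting error is at most roughly three percentage points at 95% confidence, so there is enough tissue. Patchy expression could add scatter, but the systematic error comes from taking a fixed number of cells. Masking and tonsil controls won't correct that.

We should expect the needle score to be about 0.4 times the surgical score despite identical expression: 50% would read as roughly 20%. That assumes the largest tumour cells stain like the rest, and dropping the very largest nuclei could lower the ratio slightly further. Before comparing, we should replace the fixed 3,000 with a validated nuclear size cutoff or tumour classifier, and report the percentage among however many tumour cells qualify. The paired scores should then broadly agree.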